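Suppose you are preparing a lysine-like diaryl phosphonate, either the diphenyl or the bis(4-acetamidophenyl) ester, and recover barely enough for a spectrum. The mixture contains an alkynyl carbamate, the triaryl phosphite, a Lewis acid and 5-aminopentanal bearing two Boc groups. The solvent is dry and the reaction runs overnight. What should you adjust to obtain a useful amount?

Replace the aldehyde with 5-azidopentanal. The double-Boc version ordinarily gives at most 5% in this condensation, for reasons still unresolved, whereas the azide gives roughly 60–70%. Because it can explode, use small quantities behind a shield and never distil it. Stir for 16 hours at room temperature, choosing copper(II) triflate in dichloromethane for diphenyl esters or boron trifluoride etherate in acetonitrile for bis(4-acetamidophenyl) esters. To obtain the amine, treat with polymer-supported triphenylphosphine and water in THF for 72 hours, then filter. Verify on a sample that the alkyne and esters persist, then process the batch.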